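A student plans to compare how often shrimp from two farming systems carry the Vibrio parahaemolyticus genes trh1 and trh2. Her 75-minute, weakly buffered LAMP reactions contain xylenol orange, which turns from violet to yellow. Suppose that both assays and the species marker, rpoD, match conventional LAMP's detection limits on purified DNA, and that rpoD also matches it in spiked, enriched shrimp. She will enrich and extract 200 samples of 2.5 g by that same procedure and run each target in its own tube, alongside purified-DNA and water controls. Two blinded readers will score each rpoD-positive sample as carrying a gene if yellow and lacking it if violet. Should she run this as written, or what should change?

I want to know what else could leave a trh tube violet. The colour depends on amplification releasing enough acid, so shrimp extract could suppress it by inhibiting the polymerase or by buffering the reaction. But rpoD matches conventional LAMP in spiked, enriched shrimp, and every scored extract will have turned its own rpoD tube yellow. That largely rules out failed extraction and overwhelming buffering.

Does that reassurance transfer fully to trh1 and trh2? Every V. parahaemolyticus cell has rpoD, while trh carriers are often a small minority, and enrichment does not selectively favour them. A sample could therefore contain abundant rpoD and very little trh. Different primer sets also differ in speed and acid yield. Modest interference that rpoD overcomes could leave a trh reaction short of the colour change, even though it performs well on purified DNA. Her positive controls would still look perfect. If the two farming systems yield different extracts, those misses could even create a difference in prevalence.

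I should also consider false yellow. Seventy-five minutes gives nonspecific amplification some opportunity, though water controls should reveal recurring primer artefacts or reagent contamination. They cannot reveal mispriming on background DNA, but unspiked portions of the shrimp used to check sensitivity would. Reader bias worries me little with two blinded readers, although their agreement cannot rescue a tube whose chemistry failed.

She should add one step before the survey: establish trh1 and trh2 detection limits against conventional LAMP in trh-negative shrimp from both systems, spiked from zero upwards and processed identically. Violet should then be reported as not detected at that limit. Missed carriers are an unproven risk, but I am fairly sure her present controls would not reveal them.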